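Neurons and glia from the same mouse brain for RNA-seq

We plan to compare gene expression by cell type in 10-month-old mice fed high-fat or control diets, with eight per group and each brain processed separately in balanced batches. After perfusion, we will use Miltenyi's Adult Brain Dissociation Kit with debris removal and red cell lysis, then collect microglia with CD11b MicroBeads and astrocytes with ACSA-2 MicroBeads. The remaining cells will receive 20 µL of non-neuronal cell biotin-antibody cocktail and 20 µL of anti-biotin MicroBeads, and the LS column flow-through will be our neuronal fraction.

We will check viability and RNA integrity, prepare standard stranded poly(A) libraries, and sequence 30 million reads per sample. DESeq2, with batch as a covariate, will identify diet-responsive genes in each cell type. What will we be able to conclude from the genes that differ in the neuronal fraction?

Your microglia and astrocytes are captured by markers they carry, but your neuronal fraction is whatever fails to stick to a column. That only yields neurons if they survive dissociation in useful numbers, which is doubtful at 10 months. Adult neurons lose their axons and dendrites during processing, many rupture, and more can be lost in debris removal. Depletion that works well on neonatal brain may leave very few here.

The flow-through will still contain something. I would expect a mixture of surviving neurons, cell fragments, ambient RNA and cells that escaped labeling, potentially including oligodendrocytes, vascular cells, ependymal cells and choroid plexus. Results differ between laboratories, though, and some obtain high neuronal purity and good yields from adult brain. Your 20 µL volumes may be adequate for the cell count, but even efficient depletion can leave contaminants in the majority when neurons are scarce. More beads would not restore the missing cells.

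None of your checks would reveal this. Healthy contaminating cells give good viability and RNA integrity, and 30 million reads will measure them very well. Eight mice per group and balanced batches deal sensibly with replication and processing effects, but cannot establish cell identity. Even finding Snap25 or Rbfox3 reads would not show that most of the RNA came from intact neurons.

Diet could also change what reaches the tube. If high-fat feeding alters neuronal fragility, myelin or surface antigens, the mixture will differ between groups, and DESeq2 will report that as differential expression. An apparent neuronal inflammatory response could simply be a few more myeloid cells escaping capture.

As designed, you could conclude that those genes differ in the marker-depleted fraction, but not that diet regulates them in neurons. I am confident of that limit, though I cannot predict your actual purity. I would keep the bead isolations for glia, freeze one hemisphere from each mouse before dissociation, and sort NeuN-positive nuclei from it for the neuronal comparison, using a low-input library and counting intronic reads. Try the split on one spare age-matched brain first to confirm nuclear purity and adequate glial yield.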